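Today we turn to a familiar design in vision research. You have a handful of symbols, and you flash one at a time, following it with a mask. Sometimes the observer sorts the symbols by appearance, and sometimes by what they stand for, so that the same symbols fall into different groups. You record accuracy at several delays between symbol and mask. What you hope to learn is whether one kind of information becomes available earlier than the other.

Most people would begin by giving every symbol the same settings and tuning average accuracy. But a mask can hide some symbols far better than others. If those share an answer in one task, seeing nothing tells the observer what to say. A task that splits them gets no such help.

Suppose two equally common categories are seen with probabilities a and b, and observers guess the first on a proportion c of unseen trials. They gain (c − 0.5)(b − a)/2. A visibility gap of 0.4 can thus be worth ten percentage points.

So your main job is to equalise detection, symbol by symbol. Run a present/absent pilot with your intended mask, leaving half the trials blank. Interleave the symbols over delays from chance to ceiling, and jitter the mask so that overlap offers no cue. For each observer, symbol and delay, compute d′ = z(hit rate) − z(false-alarm rate) using the shared blanks, and bootstrap confidence intervals.

Look at the middle delays, where differences show, and ask whether the weak symbols share an answer. Alter their contrast or stroke width, change the mask, or replace them. Retest until the possible gain is small beside your expected effect. Then choose common delays that keep both tasks off floor and ceiling, and hold each symbol's settings fixed across tasks.

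In the main experiment, keep a detection block and examine errors by symbol. For each observer, model the probability of seeing as s = 1 − exp(−(delay/α)^β), with one α per symbol and a common β. Predicted accuracy is s + (1 − s)g, where g is that task's chance of guessing the symbol's answer. Blanks get their own curve. Compare this by AICc with a model having one α per task. If the symbol model wins, your gap need not reflect different processing.

The evidence for this approach is thin, so use those checks. Matching also leaves the tasks needing different features, and U-shaped masking calls for another curve.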